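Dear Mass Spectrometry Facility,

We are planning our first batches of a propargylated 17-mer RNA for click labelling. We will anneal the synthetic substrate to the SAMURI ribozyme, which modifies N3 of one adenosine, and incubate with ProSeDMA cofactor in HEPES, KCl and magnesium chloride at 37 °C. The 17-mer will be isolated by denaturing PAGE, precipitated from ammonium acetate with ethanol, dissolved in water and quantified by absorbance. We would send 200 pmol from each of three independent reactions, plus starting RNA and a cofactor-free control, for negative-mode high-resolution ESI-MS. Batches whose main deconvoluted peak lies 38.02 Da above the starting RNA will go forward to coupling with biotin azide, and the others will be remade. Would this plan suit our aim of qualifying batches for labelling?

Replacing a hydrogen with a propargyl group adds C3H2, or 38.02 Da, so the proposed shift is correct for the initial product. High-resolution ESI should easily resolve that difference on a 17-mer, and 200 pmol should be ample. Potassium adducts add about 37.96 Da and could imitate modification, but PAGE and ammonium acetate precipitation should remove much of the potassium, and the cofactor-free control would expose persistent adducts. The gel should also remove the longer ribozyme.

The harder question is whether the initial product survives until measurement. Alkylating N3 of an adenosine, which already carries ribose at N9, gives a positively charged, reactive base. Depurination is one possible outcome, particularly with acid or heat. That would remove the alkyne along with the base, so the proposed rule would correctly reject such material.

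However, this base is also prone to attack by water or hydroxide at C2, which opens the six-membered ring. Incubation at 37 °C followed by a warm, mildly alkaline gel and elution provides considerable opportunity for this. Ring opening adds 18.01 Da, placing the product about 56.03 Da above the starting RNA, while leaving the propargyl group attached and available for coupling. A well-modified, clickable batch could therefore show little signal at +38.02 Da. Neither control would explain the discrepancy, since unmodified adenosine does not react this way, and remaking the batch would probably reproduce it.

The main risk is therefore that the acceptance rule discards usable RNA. Does the chemistry stop at ring opening, though? The opened base is a formamide, and losing its formyl group would remove 28.00 Da. Principles only make that possible. Experiments on N3-propargylated RNA, though few so far, suggest the answer: deformylation is essentially complete after denaturing gel purification, leaving a clickable product at +28.03 Da.

Set the acceptance mass to +28.03 Da, and check it once by coupling about 20 pmol of purified RNA to biotin azide and running it beside untreated material. A clear shift of most of the RNA confirms that the lighter species carries the alkyne, so such batches can go forward. No shift would mean that the coupling reagents or the assignment need examining before anything is remade.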